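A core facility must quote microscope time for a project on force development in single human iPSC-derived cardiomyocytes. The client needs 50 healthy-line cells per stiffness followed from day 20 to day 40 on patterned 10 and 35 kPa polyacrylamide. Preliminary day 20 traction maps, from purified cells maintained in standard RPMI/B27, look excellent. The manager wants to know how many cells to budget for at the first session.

Budget for cells kept in lactate purification medium through replating and on to day 40, with no return to glucose. Use glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, replaced every 48 hours.

**Why change a medium that gave excellent maps?**

Standard glucose medium gives an early advantage in size and force. After day 20, those cells weaken and die sooner, particularly on stiff gels, so the preliminary maps cannot predict the final yield.

**How many cells should the first session cover?**

Divide the final requirement by expected retention. Even with lactate, plan on keeping about one in three at 10 kPa, which means starting with roughly 150. The 35 kPa gels will need more, with the figure taken from a pilot.

**What should be checked before the quote is final?**

The evidence is thin, and other laboratories have had mixed results. Test the client's line in both media at each stiffness until day 40. Compare retention together with each cell's force relative to its own day 20 value.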